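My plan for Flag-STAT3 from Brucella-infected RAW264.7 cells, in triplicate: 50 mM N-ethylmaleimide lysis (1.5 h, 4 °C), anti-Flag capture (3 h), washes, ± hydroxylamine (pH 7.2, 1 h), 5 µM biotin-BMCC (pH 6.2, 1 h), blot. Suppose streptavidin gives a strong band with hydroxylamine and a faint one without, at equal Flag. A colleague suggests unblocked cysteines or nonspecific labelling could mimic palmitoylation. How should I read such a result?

The colleague's suggestion can be tested against the amounts involved. A lysate at a few milligrams of protein per millilitre contains roughly 0.1 to 1 mM thiol, including glutathione, so 50 mM N-ethylmaleimide is in at least fiftyfold excess, provided no reducing agent is added. Even at a sluggish rate of roughly 10 per molar per second in the cold, exposed cysteines react within seconds, against 90 minutes allowed. Buried cysteines could escape, but they then face biotin-BMCC at a ten-thousandfold lower concentration and a pH that slows the reaction. Labelling of lysines is slower still at pH 6.2.

More decisively, leftover cysteines, lysine labelling and simple sticking all occur in both arms, so the faint band without hydroxylamine measures their combined contribution. To produce the strong band, hydroxylamine would have to expose several times more unblocked thiol than the matched buffer does. At pH 7.2 it readily cleaves thioesters, but it is not an effective disulfide reductant or a strong denaturant, so that is unlikely. Equal Flag also excludes unequal recovery as the explanation.

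The opposite concern is that residual N-ethylmaleimide could cap the newly freed thiols. However, three washes of roughly thirtyfold each take 50 mM to about 2 µM, and hydroxylamine consumes maleimide too. Any carryover would weaken the positive band. Meanwhile, 5 µM biotin-BMCC in roughly 0.5 ml supplies 2.5 nmol against picomoles of STAT3, so it will not run out.

The result should be read as good evidence that Flag-STAT3 is S-acylated in these cells, consistent with palmitoylation, with the faint band representing background. The chemistry does not identify the fatty acid, the cysteine or the fraction modified, and attributing the modification to infection would require an uninfected comparison. The colleague's alternatives are already covered by the control.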